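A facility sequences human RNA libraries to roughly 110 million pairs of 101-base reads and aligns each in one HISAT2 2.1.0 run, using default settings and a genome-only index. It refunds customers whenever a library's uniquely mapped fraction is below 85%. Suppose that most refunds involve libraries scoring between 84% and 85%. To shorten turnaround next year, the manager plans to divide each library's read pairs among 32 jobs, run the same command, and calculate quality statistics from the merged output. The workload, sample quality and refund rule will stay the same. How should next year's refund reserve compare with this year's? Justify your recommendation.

Splitting would change nothing if every pair were aligned independently, and merging correctly summed counts adds no bias. But by default HISAT2 remembers splice sites discovered earlier in a run and uses them for later reads. With a genome-only index, that is its only junction list. Each job will now learn from about 3.4 million pairs instead of 110 million.

My first thought is that fewer junctions means fewer mapped reads and more refunds. I need to check where the affected reads would land, though. Those with long anchors on both exons can align without help. Those overhanging by a few bases can usually be soft clipped, and with most of 101 bases and a mate they remain unique. Common junctions will also be learned quickly in every job. The loss to the unmapped category should therefore be small.

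What does the deep run learn that the small jobs miss? Largely rare and spurious junctions, many in highly expressed genes. These give a short overhang several possible destinations, potentially turning one placement into multiple alignments. A learned junction can also let a parent gene compete with a processed pseudogene that would otherwise be the sole hit. Smaller jobs see fewer such alternatives, so they can report more reads as unique without aligning them any more accurately.

On balance I expect splitting to raise the unique fraction slightly. Since most refunded libraries miss by less than one point, even a small rise would carry many over the threshold, and a full point would remove most refunds. I am sure that the runs are not equivalent, but only moderately confident of the net direction.

I would plan a smaller reserve next year, releasing the money only after rerunning some archived libraries from both sides of 85% as 32 jobs to confirm and size the reduction.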